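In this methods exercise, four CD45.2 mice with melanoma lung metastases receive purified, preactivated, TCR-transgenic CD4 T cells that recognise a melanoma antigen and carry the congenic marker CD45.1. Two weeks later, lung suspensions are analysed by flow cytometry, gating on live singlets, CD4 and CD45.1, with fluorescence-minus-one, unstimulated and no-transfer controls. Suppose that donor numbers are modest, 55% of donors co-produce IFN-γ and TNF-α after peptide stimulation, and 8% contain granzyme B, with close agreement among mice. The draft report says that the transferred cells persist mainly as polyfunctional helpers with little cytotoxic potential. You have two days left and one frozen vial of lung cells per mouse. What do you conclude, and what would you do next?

The draft describes all surviving transferred cells, whereas the measurements describe cells that are both CD45.1 positive and still CD4 positive. Whether these are the same population needs examining.

Host contamination and background cytokine staining are unlikely explanations for the result, given the no-transfer, unstimulated and fluorescence-minus-one controls. Peptide stimulation could release stored granzyme B and lower the 8%, but the existing unstimulated samples would reveal that. Close agreement among mice argues against chance, though a shared gating error would reproduce equally well.

Gating on CD4 first is borrowed from ordinary phenotyping, where the coreceptor is treated as a fixed lineage label. These cells were preactivated and then spent two weeks in animals bearing their antigen. It is known T cell biology, rather than something these data show, that strongly stimulated CD4 cells can lower CD4, and that some lose the helper programme and acquire CD8 along with cytotoxic machinery. Rare CD8 cells surviving purification could also have expanded. Either population would retain CD45.1 but could fall outside the CD4 gate. The gate might therefore remove precisely the cells whose scarcity the draft reports. Modest recovery fits this possibility without establishing it, and none of the controls excludes it.

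The first step costs no material. The existing files should be regated on live singlets and CD45.1 alone, using the no-transfer control for background, and donor numbers and granzyme B compared across CD4-high, low and negative cells. The vials should then go to one direct stain without peptide, covering viability, CD45.1, CD45.2, CD3, CD4, CD8α, CD8β and granzyme B. A substantial granzyme-rich donor population outside the old gate would overturn the draft, although it would not distinguish conversion from outgrowth. Its absence would support the helper description, with killing itself still untested.

For now, it is fairly secure that donors retaining CD4 are mostly polyfunctional and seldom contain granzyme B. The report should say only that, and the remaining two days should be spent identifying donors by their congenic marker regardless of coreceptor.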